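Put blood plasma in a dialysis bag, let its small solutes escape, and the protease Alcalase will cleave it more thoroughly. Those solutes, possibly salts, hold the reaction back, and diluting plasma and enzyme together won't get round them. The general point is that a sample's own constituents can suppress the response you are measuring.

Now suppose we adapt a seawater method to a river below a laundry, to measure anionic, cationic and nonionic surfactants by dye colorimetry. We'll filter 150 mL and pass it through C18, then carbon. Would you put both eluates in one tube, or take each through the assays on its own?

Again, the target arrives with neighbours. For plasma solutes, read anionics, and for digestion, read the cationic colour reaction. In seawater extracts, anionics mask cationics, and the cartridges do a rough version of dialysis by parting them. One tube undoes that. I'd suspect the same in river water, and we might miss the laundry's fabric softener altogether. There's also something plasma can't teach you: cationics make nonionics read high with cobalt thiocyanate.

So use two tubes. Dry each eluate, redissolve in 4 mL of water, run all three assays on both, and add the amounts for each class at the end. Because the cartridges may behave differently without salt, carry a mixed standard in river water through the procedure. Then spike each extract, and a trial pool, with cationic standard. If masking is at work, the pool should recover less than the carbon extract.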